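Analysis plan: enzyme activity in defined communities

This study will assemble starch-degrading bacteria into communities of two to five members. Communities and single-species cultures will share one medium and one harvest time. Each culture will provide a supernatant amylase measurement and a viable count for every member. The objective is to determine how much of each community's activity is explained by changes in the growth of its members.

Expected activity will come from density calibrations. Per-cell extrapolation will not be assumed, because saturating output would make expanding species appear suppressed and shrinking species appear stimulated.

Activities will be expressed as rates, and analysis will proceed only if pooled monoculture supernatants give additive rates after dilution correction.

Every species, including strong growers, will be cultured alone to densities covering its monoculture and community counts, with starch and harvest time unchanged. Dependent strains will receive graded doses of ultrafiltered, verifiably inactive spent medium, and different donors must yield a common curve.

We will fit Vᵢ(n) = uᵢn/(Kᵢ + n), where n is final density, uᵢ the plateau and Kᵢ the half-saturation density. Because evidence for saturation is narrow, a proportional model will also be tested.

Curves will be summed at community counts (P) and monoculture counts (S). The sum of measured monoculture activities will check S and serve as the benchmark predictor. Given observed activity O, the outcomes will be the population effect, P − S, and the apparent secretion change, O − P, each with propagated fitting and counting errors.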